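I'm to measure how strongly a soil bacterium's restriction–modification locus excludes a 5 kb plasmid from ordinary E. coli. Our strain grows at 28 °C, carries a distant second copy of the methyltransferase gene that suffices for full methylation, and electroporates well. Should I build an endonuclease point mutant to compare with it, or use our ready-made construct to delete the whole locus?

I'd be removing one barrier and seeing only colonies. If the removal brings another mechanism into play, the first looks unimportant. Activated dendritic cells moved from glucose to galactose respire more, for instance, so their growth signalling seems not to need glucose.

The equivalent here would be a methylation-dependent nuclease, switched on when the chromosome loses its marks, that destroys E. coli plasmid and hides the benefit of the deletion. But that requires the marks to disappear. Our second methyltransferase copy survives the deletion and keeps every site methylated, so anything silenced by methylation stays silent.

The point mutant would be needless work. I'll delete the locus, electroporate both strains with one preparation, and divide the mutant's transformants per microgram by the parent's.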